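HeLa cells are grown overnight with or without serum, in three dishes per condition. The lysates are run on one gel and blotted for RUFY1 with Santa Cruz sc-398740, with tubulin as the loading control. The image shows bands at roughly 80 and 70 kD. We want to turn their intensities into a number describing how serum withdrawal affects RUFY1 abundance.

A band's intensity reflects whatever binds antibody at that position. Both sizes match RUFY1 isoforms, but with sc-398740 in HeLa, only the upper band responds to knockdown. The lower is non-specific.

Let the loading-corrected control signals be L for the long isoform and N for the lower band. Suppose starvation multiplies L by r and leaves N unchanged. Summing gives:

Observed ratio = (rL + N) / (L + N) = (1 − f)r + f, where f = N / (L + N).

Thus, if f is one half, a fall to 0.2 appears as 0.6. Recovering r means leaving N out.

Resolve the bands fully and keep the lower one outside both measurement and background boxes. On a bright-band image, compute area × (band mean − background mean) at 80 kD. Divide by tubulin, then by the mean ratio of the fed dishes. Call the result long-isoform RUFY1, since the short isoform remains unmeasured.

Support for this band assignment is limited, so confirm it with your lot using a knockdown of all isoforms.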